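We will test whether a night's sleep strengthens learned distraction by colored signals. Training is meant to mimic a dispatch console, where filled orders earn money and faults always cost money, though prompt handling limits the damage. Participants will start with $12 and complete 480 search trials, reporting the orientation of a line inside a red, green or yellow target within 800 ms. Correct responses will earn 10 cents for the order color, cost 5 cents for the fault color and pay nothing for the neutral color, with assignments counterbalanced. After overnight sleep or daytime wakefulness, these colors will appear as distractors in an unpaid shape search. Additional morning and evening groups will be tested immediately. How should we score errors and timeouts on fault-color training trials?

A correct response to the fault color loses 5 cents, and the console story says that prompt handling limits the damage. With equal color frequencies there are 160 trials of each type, so perfect performance earns $16, loses $8 and finishes at $20.

If errors and timeouts cost nothing, as they commonly do in reward training, failing becomes the best response to a fault. Participants could withhold responses and never lose money, so the color would cease to signal loss. At 5 cents, the loss is unavoidable but handling is pointless, which invites disengagement. Only above 5 cents does finding the target and answering promptly pay.

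Much higher penalties bring their own trouble. At 50 cents, missing a fifth of the faults would cost $16, threatening the balance and making the color's value depend heavily on individual skill. At 10 cents, a correct response saves 5, only half of what it gains on an order. At 15 cents, it saves 10, matching the incentive on order trials, assuming missed orders pay nothing.

The 800 ms deadline will produce some failures, so the balance needs to tolerate them. At 80% accuracy, orders earn $12.80 and faults cost $11.20, leaving $13.60. At 60%, orders earn $9.60 and faults cost $14.40, leaving $7.20. The endowment therefore seems sufficient. Penalizing timeouts more than errors would encourage last-moment guesses, while the reverse could encourage withholding, so they should cost the same. Counterbalancing handles differences in color salience, and the immediate groups address time of day, but neither would repair a payoff that rewards failure.

I would charge 15 cents for both errors and timeouts on fault trials, explain this in the instructions, and show the loss after each trial in every group. A short pilot should confirm that fault accuracy stays near order accuracy. I am confident that failure must cost more than success, and moderately sure of the exact amount, since equal monetary incentives need not feel equal when one is a gain and the other a loss.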